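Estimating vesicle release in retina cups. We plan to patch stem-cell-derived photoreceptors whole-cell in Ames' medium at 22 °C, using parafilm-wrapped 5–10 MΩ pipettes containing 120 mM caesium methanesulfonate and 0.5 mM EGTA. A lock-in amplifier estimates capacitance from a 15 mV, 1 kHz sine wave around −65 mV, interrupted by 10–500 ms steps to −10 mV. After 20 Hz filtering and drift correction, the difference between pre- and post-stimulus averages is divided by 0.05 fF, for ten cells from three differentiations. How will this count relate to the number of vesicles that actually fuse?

If clean-looking recordings gave you a wrong count, I would first suspect a conductance outlasting the step, which filtering and drift correction wouldn't remove. With 0.5 mM EGTA, calcium-activated chloride channels could stay open. Roughly, 1 nS with a 5° phase error mimics 14 fF, or 280 vesicles. However, the lock-in largely separates conductance from capacitance, caesium suppresses potassium currents, and you measure at −65 mV, where calcium channels close quickly. Series resistance is unlikely to jump with each pulse. The risk therefore lies mainly just after long steps, and your conductance and resistance traces can reveal it.

Endocytosis also removes membrane before you measure it, but at 22 °C it should generally take a second or more, making the loss modest. Your 0.05 fF corresponds to a 40 nm vesicle, which is reasonable, although 45 nm vesicles would make the count about a quarter too high.

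I would expect the count to approximate the number fused, probably within a factor of two, best for short steps and somewhat low for long ones. Report it as net vesicle equivalents. Start averaging once the filter and tail current have settled, and check that the capacitance rise persists after conductance returns to baseline.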